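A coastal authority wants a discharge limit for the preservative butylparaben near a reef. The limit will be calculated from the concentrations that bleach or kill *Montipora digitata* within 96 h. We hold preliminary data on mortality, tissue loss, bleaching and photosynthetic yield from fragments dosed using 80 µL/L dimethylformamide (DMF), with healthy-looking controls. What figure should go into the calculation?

Each response arises as background + chemical effect + solvent effect + interaction. Subtracting the solvent control leaves chemical effect + interaction, and that interaction is unknown.

Healthy-looking controls cannot justify ignoring it. Limited, single-clone evidence indicates that DMF provokes digestive filament ejection below 100 µL/L, although these four endpoints can withstand about fifteen times that.

Zero solvent removes both unwanted terms. Therefore, stir excess butylparaben in seawater for at least 48 h, settle for an hour, and dilute the central 80%. Retest, carrying forward the lower of the bleaching EC50 and LC50, using measured concentrations. Wherever DMF remains necessary, score ejection against seawater controls.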